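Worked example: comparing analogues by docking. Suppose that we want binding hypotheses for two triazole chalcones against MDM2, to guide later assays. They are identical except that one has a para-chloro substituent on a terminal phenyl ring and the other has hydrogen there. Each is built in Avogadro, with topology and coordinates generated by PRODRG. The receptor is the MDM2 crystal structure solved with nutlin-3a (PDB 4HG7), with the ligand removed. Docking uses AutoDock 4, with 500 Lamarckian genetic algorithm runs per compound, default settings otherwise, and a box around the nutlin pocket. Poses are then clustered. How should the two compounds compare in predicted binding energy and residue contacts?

Ligand preparation deserves a quick look, because PRODRG's charges and hydrogen assignments can be unreliable. The usual AutoDock preparation assigns Gasteiger charges, however, and errors on the shared scaffold should largely cancel in this mostly hydrophobic pocket. Just confirm that both input files have a neutral triazole and a trans enone, and that the chlorine is typed correctly.

The larger limitation is resolution. AutoDock 4 has an error of roughly 2 to 3 kcal/mol and tends to reward added heavy atoms. The receptor is also shaped around nutlin's two chlorophenyl groups. Five hundred runs should sample the poses adequately, but cannot remove those biases.

I would expect similar poses and energies, with the chloro compound favoured by roughly 0.2 to 0.7 kcal/mol. Both should contact largely the same residues, including Leu54, Leu57, Ile61, Met62, Tyr67, Val93, His96 and Ile99. The chlorine will probably add contacts deep in the subpocket for p53's Trp23 or Leu26, and may change which end-to-end orientation ranks first. That gives you a reasonable shared binding hypothesis, but the gap is too small to establish which binds more tightly, so assay both.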